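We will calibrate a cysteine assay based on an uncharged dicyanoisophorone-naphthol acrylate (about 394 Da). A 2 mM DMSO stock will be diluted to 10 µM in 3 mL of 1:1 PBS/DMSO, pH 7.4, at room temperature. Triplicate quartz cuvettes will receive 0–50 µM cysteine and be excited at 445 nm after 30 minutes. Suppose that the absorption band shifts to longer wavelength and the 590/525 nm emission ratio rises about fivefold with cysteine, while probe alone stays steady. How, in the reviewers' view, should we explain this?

Let's draw the probe as a donor and an acceptor joined by a conjugated bridge. The dicyanoisophorone pulls electrons, and the naphthol oxygen would push them, except that we have capped it with an acrylate ester. Removing that cap should strengthen charge transfer and move both absorption and emission to longer wavelength.

Before we settle on that, could this flat, uncharged dye simply be aggregating? Aggregates can also give shifted bands and red emission, and in nearly pure buffer we would take that seriously. Here, though, we have only 10 µM probe in 50% DMSO, which should dissolve it comfortably, and the probe alone stays steady. To explain the result, at most 50 µM of a small, soluble amino acid would have to trigger enough aggregation to change the ratio fivefold. That amount barely alters the solvent, ionic strength or buffered pH, so this is very unlikely.

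We can also ask whether the ester is just hydrolysing during the 30 minutes. That would release the same dye, but it would happen in the cysteine-free cuvette too, and the steady blank shows that it is negligible.

So we should give the reviewers the usual reaction mechanism. The cysteine thiolate adds to the acrylate double bond, and its amino group then attacks the ester carbonyl, forming a seven-membered lactam and releasing the naphthol dye. The free naphthol, with some naphtholate depending on its pKa in this mixture, is a stronger donor. This restores intramolecular charge transfer, shifts the absorption to the red and favours emission at 590 nm over the capped probe's 525 nm. The fivefold rise therefore reports cysteine-dependent conversion, and we can calibrate over its linear portion at the fixed 30-minute reading. A mass spectrum showing the released dye at about 340 Da would directly confirm the product.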